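With dye on just one building block in twenty, peptide fibres can still give different mixing scores depending on which component carries which colour. The dyes probably shift the attractions between components. Imaging more fibres only measures the biased score more precisely.

Similarly, worms with fluorescently tagged LIN-28, a regulator of developmental timing, look healthy and make normal amounts of it. Yet the tag weakens the protein enough to hide the harm of moderate overproduction. In both systems, an unobtrusive modification helps decide the result.

Users of our imaging cytometer should consider this when planning work of the following kind.

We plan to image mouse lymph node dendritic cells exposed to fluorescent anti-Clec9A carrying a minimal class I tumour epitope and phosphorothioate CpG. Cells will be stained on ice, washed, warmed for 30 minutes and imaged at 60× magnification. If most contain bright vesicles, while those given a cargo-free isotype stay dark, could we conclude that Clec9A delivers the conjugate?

That conclusion assigns a composite molecule's behaviour to its core, although the added pieces have interactions too. The antibody matches the building block or worm protein, the cargoes match the labels, and convincing vesicles offer the same false comfort as healthy worms. Any entry through cargo binding would inflate apparent receptor delivery. Because your additions are the payload, you cannot simply leave them off, so you need to separate their contributions.

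On anti-DEC205, the minimal ovalbumin epitope binds dendritic cells even on ice, staining receptor-negative cells and escaping receptor blockade. Coupled CpG adds further binding. Your epitope may behave differently, so check with a similarly loaded isotype and receptor-low cells. Fifteen minutes before a subsaturating dose, add 100 µg/ml unlabelled anti-Clec9A, 15 µM free epitope or 5 µM non-stimulatory phosphorothioate oligonucleotide, individually and in combination. Claim receptor delivery only for signal that the antibody blocks. If free epitope competes, try a longer peptide or genetically fused antigen, and repeat the panel once CpG is attached.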